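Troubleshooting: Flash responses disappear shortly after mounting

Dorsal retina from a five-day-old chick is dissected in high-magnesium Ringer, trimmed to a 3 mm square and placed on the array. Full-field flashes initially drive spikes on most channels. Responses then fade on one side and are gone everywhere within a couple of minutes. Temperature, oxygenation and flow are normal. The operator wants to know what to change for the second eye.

Suspect spreading depression, a wave of depolarisation that corners tend to trigger in chick retina, even with magnesium raised. Make the next piece round. Select an area that never folded, cut about 2–3 mm across, and smooth away every corner before transfer. Settle for less tissue whenever that keeps a fold out. Use a sketch for orientation, with no notches or slits. This remedy comes from experience and lacks a controlled test, so verify that flash responses hold. If a milky front appears, examine its origin for a corner, crease or grip mark.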